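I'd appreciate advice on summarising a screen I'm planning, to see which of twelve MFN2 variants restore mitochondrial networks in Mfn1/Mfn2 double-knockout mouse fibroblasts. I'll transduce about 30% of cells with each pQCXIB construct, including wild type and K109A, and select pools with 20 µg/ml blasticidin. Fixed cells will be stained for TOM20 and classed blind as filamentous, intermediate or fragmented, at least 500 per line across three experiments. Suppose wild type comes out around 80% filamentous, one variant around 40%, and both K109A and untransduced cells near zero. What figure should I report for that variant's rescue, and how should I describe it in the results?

Let's follow one fibroblast through this. It starts with fragmented mitochondria and takes up a virus. At 30% transduction, roughly four in five infected cells receive a single copy. It then spends days in blasticidin, surviving because it makes a transcript encoding both MFN2 and resistance. Its mitochondria have ample time to settle into whatever balance of fusion and fission that variant supports.

Could we be reading dose instead of activity? Our cell's integration site affects its expression, but each pool averages over many sites, with the same promoter and selection. To halve the score, expression would have to shift across much of one pool, which delivery alone is unlikely to do. The variant could be less stable, but that would still be a real failure to rescue fully. An MFN2 blot would help us distinguish less protein from less active protein. Meanwhile, wild type at 80% and K109A near zero show that this system supports rescue and that it requires functional MFN2.

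Now we reach the cell's last few minutes. If it sits in cold buffer or starts to dry, its network can fragment before fixation. With prompt, warm fixation that should be minor, and the well-preserved wild-type networks argue against enough handling damage to explain a 40-point gap.

So we report 40% filamentous against 80% for wild type, which is about 50% of wild-type rescue, since (40 − 0)/(80 − 0) = 0.5. We show all three categories, with the mean and spread across the three experiments. We can write: "The variant partially restored mitochondrial networks in Mfn1/Mfn2-null fibroblasts, with approximately 40% of cells filamentous, compared with 80% for wild-type MFN2 and almost none for K109A or untransduced cells." That figure describes rescue of morphology, so we shouldn't translate it into half the fusion rate.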